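A twitch of just over a tenth of full eyelid closure can count as a learned blink. According to my reading, such random movements make up more of the detections in mice that learn poorly, which scatters their latencies and makes a learning problem look like a timing problem.

Brain wave speeds have a similar weakness. On a sparse electrode array, convoluted waves appear faster, probably because local gradients pointing different ways average out. Each score absorbs a second trait, and the group with more of it gets singled out.

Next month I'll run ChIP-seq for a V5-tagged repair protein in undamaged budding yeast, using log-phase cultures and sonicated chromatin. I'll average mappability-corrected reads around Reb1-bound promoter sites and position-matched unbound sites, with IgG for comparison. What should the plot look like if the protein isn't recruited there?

My groups have a second trait too, since Reb1 sites tend to lack nucleosomes. That is my counterpart to twitches and convolution, and read count is the score it may leak into. Mammalian intronic CTCF sites can rise two- to threefold in input, probably through accessibility, with safeguards like mine showing nothing amiss. I suspect a bump that would resemble recruitment, though yeast input could instead dip at these sites.

Only my own input can settle the direction. I'll sequence it from the same lysate at similar depth, plot it over both sets, and test for a difference in ChIP reads per input read. A dip could inflate that ratio, and highly transcribed yeast genes can exceed input even in mock ChIP. So I'll inspect the input curve itself, and believe an enrichment only if the same V5 antibody fails to produce it in an untagged strain.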